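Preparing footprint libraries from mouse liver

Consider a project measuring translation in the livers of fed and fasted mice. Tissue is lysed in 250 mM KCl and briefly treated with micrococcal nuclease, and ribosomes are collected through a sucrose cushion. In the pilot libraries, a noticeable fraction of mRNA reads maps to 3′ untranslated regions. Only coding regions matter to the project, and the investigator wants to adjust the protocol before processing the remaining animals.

Most people would first add salt, hoping to strip off whatever is not translating. With mild micrococcal nuclease (MNase) digestion, this is likely to backfire. Footprints in 3′UTRs withstand 350 mM salt, and their share is higher there than at 100 mM. Their weakness is digestion, which removes them faster than coding footprints. Salt may protect them by slowing the enzyme, although this is unproven.

Salt and nuclease should therefore be optimized together. Divide a lysate between 100 mM KCl and the original buffer. In each, run the existing digest alongside heavier ones, up to sixfold more MNase for 2.5 hours. Inspect sucrose gradients, footprint lengths and the 18S rRNA read share to judge digestion and ribosome damage. Then divide 3′UTR reads by total mRNA reads, and adopt the condition that lowers this fraction while leaving ribosomes intact. Use it for every animal.

RNase I is an alternative that can give roughly tenfold fewer 3′UTR reads, but it can damage small subunits in high salt. Evidence for the salt effect is mixed across laboratories, so verify it in the liver pilot.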